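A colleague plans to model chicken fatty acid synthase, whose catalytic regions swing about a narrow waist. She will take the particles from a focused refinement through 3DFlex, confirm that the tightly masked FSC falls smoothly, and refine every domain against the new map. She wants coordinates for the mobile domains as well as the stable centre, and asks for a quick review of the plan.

A model produced that quickly could present unreliable detail as well-determined structure. A smooth tightly masked FSC sometimes accompanies spurious high-resolution correlation in a 3DFlex map's unmasked FSC. Her synthase may escape this, but the planned check would not tell her.

She should plot both curves to Nyquist for both reconstructions of the same particles, and compare the density of the swinging domains. A plateau or rise seen only in the unmasked 3DFlex curve is reason to keep fine detail out of refinement, whatever produces it. The map may nevertheless be her best view of those domains.

In that event, she can low-pass filter it a little coarser than their local resolution and comfortably short of the onset, then fit only those domains from known or predicted structures. The remainder is built in the focused map, which also serves for refining the entire model. I offer this as a serviceable route, with no promise of a more accurate model.

I would approve the plan with that branch added, letting her use the better density if both unmasked curves are clean.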